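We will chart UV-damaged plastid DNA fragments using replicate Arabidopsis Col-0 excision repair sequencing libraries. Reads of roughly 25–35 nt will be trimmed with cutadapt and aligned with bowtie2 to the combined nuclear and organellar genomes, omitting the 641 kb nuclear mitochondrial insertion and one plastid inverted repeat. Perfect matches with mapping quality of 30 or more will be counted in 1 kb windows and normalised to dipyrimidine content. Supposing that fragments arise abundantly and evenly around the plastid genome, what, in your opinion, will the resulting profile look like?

The natural expectation is a broadly level profile across roughly 128 kb, comprising the large and small single-copy regions and the retained inverted repeat. That repeat should stand about twice as high as the rest, because fragments from both physical copies are assigned to one reference copy. Halving its counts should bring it into line.

This picture would fail if most reads matched several locations and were discarded by the mapping-quality filter. Length alone will not cause that: there are about 10^15 possible 25-base sequences, against roughly 10^8 positions in the reference, so chance matches are rare even in AT-rich DNA. Extensive loss would require near-identical copies of most of the organellar genome elsewhere in the reference.

The design already removes the two major sources of such duplication. The second inverted repeat would have hidden about a third of the plastid genome, and the large nuclear insertion would have hidden much of the mitochondrial genome. The remaining plastid-derived sequences in the Arabidopsis nucleus and mitochondrion are comparatively short, and many have diverged. Together with low-complexity tracts, they may depress scattered windows, but pooling over 1 kb will soften the smaller gaps.

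The expectation therefore holds. Both replicates should show nearly continuous, fairly flat coverage after dipyrimidine normalisation, with modest library-related variation, a few local dips and an approximately twofold step over the retained repeat.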